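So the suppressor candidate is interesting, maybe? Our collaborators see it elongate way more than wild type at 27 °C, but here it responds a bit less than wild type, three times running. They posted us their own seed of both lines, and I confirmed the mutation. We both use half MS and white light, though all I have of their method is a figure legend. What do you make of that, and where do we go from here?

It's worth pursuing. With their seed and a confirmed mutation, my best bet is that your labs combine light and warming schedule differently, which can reverse a mutant's ranking. These are the candidates, likeliest first:

- Light can differ greatly in intensity, photoperiod and spectrum. In long days or continuous light, wild type warmed from germination can respond strongly at 10 µmol/m²/s but barely at 100, while short days allow a strong response in bright light. Fluorescent tubes and white LEDs aren't interchangeable, so match their lamp type and daylength as well as brightness.
- The temperature regime may differ, including the control temperature, age at transfer and days in the warm. Four cool days first can restore a strong response at 100. Copy their schedule and log the temperature at your plates.
- Half MS may or may not include sucrose, which strongly affects elongation, so get their full recipe.
- They may be reporting final length while you're comparing fold change, so swap raw measurements at both temperatures.

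Email them today for the bench protocol and those numbers, and compare wild types first, since a mismatch there points to conditions. Meanwhile, run both lines on shared plates at both temperatures, with and without 1% sucrose, at roughly 10 and 100 µmol/m²/s, adding a cool-first set at 100. Include cry1, whose percent response can exceed wild type's in bright light from germination yet fall below it in the other two regimes, though your mutant may differ. Add their photoperiod once you know it.

If their protocol restores the phenotype, change things back one at a time, because the condition responsible is a clue to the gene's function. If it doesn't, exchange poured plates and run them in both labs. Before claiming suppression, confirm it with a second allele or complementation.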